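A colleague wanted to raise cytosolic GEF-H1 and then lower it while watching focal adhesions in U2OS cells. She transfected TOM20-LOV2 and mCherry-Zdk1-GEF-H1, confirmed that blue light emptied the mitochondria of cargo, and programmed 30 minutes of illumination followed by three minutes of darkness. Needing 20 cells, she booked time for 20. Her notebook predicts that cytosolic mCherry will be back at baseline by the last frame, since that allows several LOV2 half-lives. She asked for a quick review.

The prediction is unsafe, and cytosolic mCherry may well fall only partly or remain high. The half-life describes LOV2's photochemistry, whereas recapture also needs mobile cargo and anchors it can reach. Plain TOM20-LOV2 tends to aggregate and takes this cargo back inefficiently, which a release test cannot reveal.

She should place moxBFP, with a coiled-coil linker on each side, between TOM20 and LOV2, and image that tag last to avoid activating LOV2. She should also record at least 40 cells, because about half may still fail to recover. Dim illumination, stepped down three times over 10 minutes and followed by 33 dark minutes, is a better starting schedule.

In a pilot, and then in every cell, she should calculate R = (F_lit − F_end)/(F_lit − F_base) from bleach-corrected cytosolic intensities at baseline, full release and the end. Adhesion reversal should be judged only where R approaches one and mitochondria visibly regain cargo, with exclusions counted. The plain anchor's shortcoming is known only qualitatively, so there is no corrected half-time to put in her notebook.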